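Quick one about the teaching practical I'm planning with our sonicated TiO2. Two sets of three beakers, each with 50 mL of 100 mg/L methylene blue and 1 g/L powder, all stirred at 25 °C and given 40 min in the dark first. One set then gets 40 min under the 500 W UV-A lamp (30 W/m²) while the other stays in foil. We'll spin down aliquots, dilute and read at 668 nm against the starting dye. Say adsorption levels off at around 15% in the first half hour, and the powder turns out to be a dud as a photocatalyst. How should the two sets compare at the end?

They should look essentially the same, both deep blue and reading about 85% of the starting dye, or roughly 85 mg/L. Adsorption finishes during the shared dark period, so another 40 minutes adds little to either set.

Could the lamp bleach the dye by itself? Methylene blue does fade in light, but what reaches your beakers is 30 W/m², roughly the UV-A in sunshine, for a short time. The dye absorbs weakly in that band, only a tiny fraction of absorbed photons destroy a molecule, and the powder screens much of this concentrated solution. I'd estimate a loss of a percent or two at most, comparable to your students' dilution scatter.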